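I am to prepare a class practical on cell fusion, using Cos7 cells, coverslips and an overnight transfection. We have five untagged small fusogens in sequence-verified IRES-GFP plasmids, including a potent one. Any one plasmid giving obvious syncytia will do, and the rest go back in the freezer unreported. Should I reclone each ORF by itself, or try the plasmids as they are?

Mix-ups in old stocks would be the natural worry, but these have been sequenced.

I would be screening proteins of unequal strength in a reporter construct, and such screens can lose their faintest members. For unknown reasons, a downstream IRES-GFP can leave a weak fusogen looking dead in perfectly green cells. That misleads only if someone draws a conclusion from the negatives or the ranking.

I will use neither. One or two may well be missed, but obvious syncytia from another would be no less real, and one success finishes the job. So I will skip recloning, transfect the existing plasmids beside empty vector, stain nuclei and F-actin, and give the class a clear positive.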